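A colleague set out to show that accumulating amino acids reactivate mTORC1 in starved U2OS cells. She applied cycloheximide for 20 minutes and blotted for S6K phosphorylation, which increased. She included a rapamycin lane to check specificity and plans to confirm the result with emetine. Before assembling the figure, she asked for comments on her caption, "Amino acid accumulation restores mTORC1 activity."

The caption goes beyond the experiment. Cycloheximide also cuts off production of NPRL2, a component of the mTORC1 inhibitor GATOR1. If its half-life is about 15 minutes, she should expect to lose around 60% during treatment, which might raise phosphorylation independently of nutrients. That estimate rests on heavily overexpressed, tagged protein, and the causal link is unproven, so the bias could be large or small.

Her controls leave the matter open. Rapamycin blocks either route, and emetine also prevents protein replacement. A proteasome inhibitor would be a poor rescue because it shifts NPRL2 into the nucleus and curtails amino acid recycling.

The most useful change is to deliver amino acids directly:

1. Incubate cells in amino acid-free medium for 50 minutes. Any serum should be dialyzed.
2. Restore normal medium concentrations with a prewarmed, pH-neutral mixture that includes glutamine, without altering serum or glucose. Mock-treat a parallel starved dish.
3. Lyse both after 10 minutes and compare phospho-T389 normalized to total S6K.

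Should she need to keep cycloheximide, she must test it in these cells:

1. Validate an NPRL2 antibody against depleted cells, or tag the endogenous gene, because the native protein is difficult to detect. NPRL3 remains stable and cannot stand in for it.
2. Harvest drug and vehicle samples at 0, 5, 10, 15 and 30 minutes.
3. Quantify NPRL2, intracellular amino acids and S6K phosphorylation at each time.
4. Normalize NPRL2 to loading and fit its natural logarithm against time. The half-life equals −0.693/slope.
5. Look for an interval when amino acids and phosphorylation have risen but NPRL2 has not yet fallen.

Such an interval would support her interpretation, although loss of another unstable inhibitor, such as REDD1, would remain possible. Without it, the caption should read, "Translation inhibition increases S6K phosphorylation."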